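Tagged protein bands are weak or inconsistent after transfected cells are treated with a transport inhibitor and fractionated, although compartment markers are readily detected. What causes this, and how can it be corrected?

The likeliest cause is low or uneven expression of the tagged protein. Compartment markers are abundant, stable and present in every cell, so they look fine even when transfection is poor. To locate the problem, blot whole-cell lysates from vehicle and inhibitor wells beside equal cell equivalents of each fraction, the washes and the final pellet, with a known tagged lysate as a positive control.

If even the vehicle lysate is weak or variable, fix the transfection. Transfect one batch of cells, split it into the treatment wells, and treat 24 to 48 hours after transfection.

If only the treated lysate is weak, the inhibitor is reducing expression or killing transfected cells. Blocking transport can disturb transcription and mRNA export, and short-lived or still-accumulating proteins show this first. Check for floating cells, lower the dose and try one, two and four hours. Rescue by 10 µM MG132 during treatment would suggest proteasomal turnover. Importazole can weaken both fractions within three hours even while blocking import, so include a non-nuclear control with the same tag and promoter, and infer a block only if nuclear loss exceeds the general decline. Not every protein or system shows this decline, so check both constructs in whole lysate.

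If the lysates are strong but the fractions weak, you are losing protein during the prep. Signal in the pellet calls for harsher extraction, using about 0.4 M NaCl, nuclease or SDS buffer with sonication. Signal in the washes means leaky nuclei, so reduce the detergent and handling time. If it has vanished altogether, suspect proteolysis, and work on ice with fresh inhibitors. Dilute cytosol can be concentrated by acetone precipitation.

If the positive control is also faint, make fresh tag antibody and secondary dilutions, and check transfer at your protein's size.

Should the bands stay marginal, use immunofluorescence, which scores localisation in expressing cells alone, or make a stable inducible line. In future preps, save a tenth of each sample before fractionating, so you can distinguish a change in amount from a change in location.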